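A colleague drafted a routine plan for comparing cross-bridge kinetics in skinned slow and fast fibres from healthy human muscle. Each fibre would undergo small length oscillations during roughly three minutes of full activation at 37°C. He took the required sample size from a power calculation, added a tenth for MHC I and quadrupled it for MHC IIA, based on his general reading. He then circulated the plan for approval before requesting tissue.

This estimate would waste tissue by overstating fast-fibre losses more than tenfold. Quadrupling assumes that three quarters fail, but their reported heat sensitivity appears to vary with technique. He should fix both ends with glutaraldehyde, run the first activation at 15°C and restrict oscillations to 0.05% of length. Both types should then lose around 5%, making n/0.95 reasonable and n/0.88 cautious for n usable fibres. Support for these figures is limited and does not cover slack or force–velocity tests, so he should track his own exclusions by type.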